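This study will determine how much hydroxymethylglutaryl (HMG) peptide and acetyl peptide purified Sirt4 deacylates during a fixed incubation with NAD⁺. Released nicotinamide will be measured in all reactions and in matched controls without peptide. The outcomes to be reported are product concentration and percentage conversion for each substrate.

We will first quantify deacylated peptide by HPLC against standards in matched reactions, giving each substrate a factor f = product / control-subtracted nicotinamide. Remaining readings will be multiplied by f, then divided by starting peptide to obtain conversion. This is necessary because HMG peptide induces NAD⁺ hydrolysis without deacylation, which peptide-free controls miss. We anticipate f near 1 for acetyl and near 0.4 for HMG, where assuming equivalence would overstate yield about 2.5-fold. Because evidence for 0.4 is limited, any estimate relying on it will be marked provisional.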